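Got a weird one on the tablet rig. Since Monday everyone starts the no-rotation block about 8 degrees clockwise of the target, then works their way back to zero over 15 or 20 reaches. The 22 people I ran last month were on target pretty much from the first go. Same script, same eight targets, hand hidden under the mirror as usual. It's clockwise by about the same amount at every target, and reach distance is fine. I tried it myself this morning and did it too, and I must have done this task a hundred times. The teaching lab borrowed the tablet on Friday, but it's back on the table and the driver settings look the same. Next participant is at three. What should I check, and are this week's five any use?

My bet is that the tablet went back rotated by about 8 degrees, probably anticlockwise as seen from above. That would give the same angular error at every target with normal distances, and everyone, including you, would adapt it away.

Before three, check these in order:

- Photograph and measure the tablet's position before moving it. Then slide the pen along a ruler squared to the rig, rather than the tablet. If the recorded line is 8 degrees off, square the tablet up. That's about 4 cm over a 30 cm edge.
- If the tablet is square, check whether the monitor or mirror was knocked. With the hand visible, the cursor should overlie the pen at the centre and all eight targets.
- If both are fine, compare raw pen and cursor coordinates for a leftover rotation in a configuration or calibration file.

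Verify with the ruler or a colleague reaching without feedback, since you may still be adapted. Then tape the tablet's outline on the table. If it isn't fixed by three, rebook.

I'd exclude the five from the main analysis and replace them with new people. They adapted to an extra rotation during baseline, which subtracting 8 degrees won't undo. If baseline had settled, they're still useful as pilots or in a sensitivity analysis, so keep them with the measured angle noted.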